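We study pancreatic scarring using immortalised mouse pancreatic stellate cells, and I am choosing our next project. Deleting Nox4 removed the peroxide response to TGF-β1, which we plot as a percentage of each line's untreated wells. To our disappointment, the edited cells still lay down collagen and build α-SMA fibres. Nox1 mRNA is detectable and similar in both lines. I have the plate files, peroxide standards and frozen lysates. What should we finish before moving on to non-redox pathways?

Find out whether the edited cells actually make less peroxide. Setting each untreated group to 100% erases any difference between baselines. A Nox4 knockout can stop responding to TGF-β while running high all the time, with NOX1 supplying the peroxide. Its mRNA need not move, because its activity depends on partners such as p22phox.

1. **Recover absolute rates, which matters most.** Use Amplex Red on both genotypes, with and without 2 ng/mL TGF-β1 for 24 hours. Subtract blanks, convert with standards and calculate H₂O₂ / (mg protein × hours of collection). Plot all four on one axis. Low, flat knockout output means depletion worked, whereas high, flat output points to another source.
2. **Survey the machinery.** Measure the other Nox and Duox isoforms, Cyba (p22phox), Noxo1, Noxa1, Rac1 and the NOX2 partners. Confirm changes in your lysates. Every detectable isoform remains a candidate.
3. **Inhibit broadly.** Give the knockout diphenyleneiodonium, starting near 2.5 µM. Read peroxide at 24 hours and markers at 48. Losing both suggests another oxidase, but the drug hits other flavoproteins, so check viability and confirm genetically.
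4. **Silence transiently.** Compare Nox1 siRNA, or siRNA against your best candidate, with a non-targeting control in the knockout. Require both peroxide and marker induction to drop. A stable double knockout may be difficult to recover.
5. **Exclude an editing adaptation.** Knock down each isoform alone and both together in unedited cells and a second line. If only the combination blocks activation, and the earlier tests agree, report redundancy.

The evidence comes from liver stellate cells and is mixed across laboratories, so you need to establish it in pancreas yourself. A causal role for p22phox is also unproven, and you could test it by lowering it to control levels. Move to oxidase-independent explanations only if activation survives demonstrably suppressed output.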